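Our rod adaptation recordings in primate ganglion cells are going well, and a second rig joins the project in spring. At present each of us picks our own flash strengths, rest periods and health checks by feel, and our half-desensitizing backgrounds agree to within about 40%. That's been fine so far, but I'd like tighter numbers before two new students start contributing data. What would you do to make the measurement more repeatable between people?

I'd put one protocol into a shared acquisition script, with one analysis script to match. Agreement within 40% is respectable, and some of that spread belongs to the retinas, so you are tightening something that already works.

Have the script choose flashes by rule, such as three strengths in twofold steps that keep responses below about a quarter of maximum. This is probably your biggest gain, since saturating flashes underestimate dark gain and push the half-desensitizing background upward. Use fixed half-log backgrounds, two minutes of adaptation and about 30 repeats.

Collect dark responses before any background, ideally on fresh tissue. Then measure a reference background near 0.05 R*/rod/s and revisit it between levels to track drift, letting gain plateau each time. At least in On parasol cells, dark gain is nonlinear, slightly below maximum and strongly dependent on light history even with negligible bleaching, so it makes a poor drift check. Fit G = Gmax/(1 + I/I0) with Gmax free rather than fixed to dark gain.

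Set health criteria from your existing good cells, including a minimum initial dark sensitivity and closing reference gain within about 20% of its opening value. Log cell type, eccentricity, bath temperature, time since isolation, earlier light exposure and whether the pigment epithelium is attached. Calibrate both rigs with the same meter and conversion constants, monthly and after any optical change.

Before spring, have everyone analyze the same files their own way, which exposes analysis differences in an afternoon. Then record from neighboring pieces of one retina, swapping rigs once the second arrives, to separate person, rig and animal. The same exercise makes a good qualifying run for each student before their data join the pool.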